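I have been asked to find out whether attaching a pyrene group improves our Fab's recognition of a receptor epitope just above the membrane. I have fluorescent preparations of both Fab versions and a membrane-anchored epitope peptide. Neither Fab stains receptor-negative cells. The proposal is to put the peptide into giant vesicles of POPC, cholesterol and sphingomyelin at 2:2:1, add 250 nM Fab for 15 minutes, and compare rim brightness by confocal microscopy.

A bright rim could simply mean that pyrene binds lipid. The clean cells don't exclude this, because their glycocalyx probably shields them. My vesicles would be bare, and cholesterol encourages sticking, probably because its small headgroup leaves hydrophobic sites exposed. I need a coat.

First I'll make peptide-free vesicles with 0 to 5 mol% DSPE-PEG2000, keeping the other lipids at 2:2:1. After the planned incubation, I'll divide equatorial rim intensity by background for at least 20 vesicles per condition, so 1 means no detectable binding. I want the lowest PEG level at which the conjugate matches unmodified Fab. That will probably be near 3%, leaving 38.8% POPC, 38.8% cholesterol and 19.4% sphingomyelin. The figure rests on just one Fab, so my titration decides.

Then I'll add one peptide per 250 lipids in organic solvent, electroform, and compare both Fabs on coated vesicles with intact epitope, an alanine mutant of its critical residues, or no peptide. Only the intact epitope should light up. Coated POPC vesicles with epitope will be my positive control, since unmodified Fab may not reach its site in cholesterol-rich membranes.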